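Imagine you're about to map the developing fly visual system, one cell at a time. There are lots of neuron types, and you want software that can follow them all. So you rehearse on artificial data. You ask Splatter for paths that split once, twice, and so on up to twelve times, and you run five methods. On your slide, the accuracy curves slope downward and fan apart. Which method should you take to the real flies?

You want to pick the top curve. But two things changed along that horizontal axis. You added splits, and you also gave branches more chances to run into each other, because nothing in Splatter steers them apart. The labels say two cells are distant relatives while their expression says they're neighbours. One method jumps that gap and scrambles its ordering, and another barely notices.

So examine the data first. Connect every cell to its nearest neighbours and ask what fraction of connections bridge branches that never meet at a branchpoint. It's a sensible but unproven measure, so look at the labelled plots too. If bridges appear in normalized expression and all the embeddings, blame the simulation. If they appear in one embedding alone, blame that embedding.

Now plot bridging against splits, and see whether accuracy tracks bridging among equally sized trees. Draw your cutoff where bridges stop being rare, and judge the methods below it. Then do it all again with an unrelated simulator, holding cells per branch steady. A method earns your trust by staying ahead on properly separated trees both times.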